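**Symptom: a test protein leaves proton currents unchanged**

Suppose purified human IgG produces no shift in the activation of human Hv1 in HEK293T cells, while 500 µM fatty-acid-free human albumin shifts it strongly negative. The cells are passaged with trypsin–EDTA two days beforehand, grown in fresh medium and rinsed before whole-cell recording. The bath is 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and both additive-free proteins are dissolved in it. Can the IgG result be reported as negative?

Yes. A misleading negative does arise with human Hv1 in HEK293T cells when the recording bath contains 1 mM EGTA. This metal chelator shifts activation by around −40 mV and hides the response to albumin. EDTA in the bath shifts activation just as far. Here, however, the only EDTA is in the passaging reagent, which is gone long before recording. The bath is free of chelator, and the albumin response shows that the channels can report activation.

Complete the measurement in the ordinary way.

1. Keep the present bath. Fill pipettes with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.
2. Enter whole-cell mode, hold at −60 mV and let the currents settle.
3. Collect a baseline family with 1.5 s steps up to +60 mV, delivering one every 10 s.
4. Perfuse IgG at the intended concentration, with the pH kept at 7.5, and collect a second family from the same cell.
5. Record the albumin control in the same manner on cells from the same transfection.
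6. Measure the reversal potential, Vrev, from tail currents. Convert the current I at the end of each step to conductance using G = I/(V − Vrev), where V is the step voltage.
7. Fit each curve with G = Gmax/[1 + exp((V½ − V)/k)]. Here Gmax is maximal conductance, V½ is the half-activation voltage and k is the slope factor.
8. Subtract each cell's baseline V½ from its value in protein, and calculate the mean shift and confidence interval for each protein.

If albumin shifts the curve and IgG does not, report IgG as inactive at the tested concentration under these recording conditions, and move on to the next protein.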